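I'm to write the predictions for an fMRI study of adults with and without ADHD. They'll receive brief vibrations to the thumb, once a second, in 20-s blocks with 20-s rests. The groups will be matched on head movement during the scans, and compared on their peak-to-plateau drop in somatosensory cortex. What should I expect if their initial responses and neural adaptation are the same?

Everyone will ask about fidgeting, but movement is already matched.

I'm less comfortable that the drop is an indirect score. If another trait helps set it, groups unequal in that trait will look unequal in the thing I care about. I remember that RNA samples can seem to favour one X chromosome when they're actually imbalanced on other chromosomes too, perhaps from mixing.

My equivalent is the negative tail of each vibration's response. The group with the milder tail should show a smaller drop, inviting a false claim of reduced adaptation. I can't tell beforehand whether the tails differ, or in whose favour.

I'll write that plateaus may differ even with onset and adaptation equal, because undershoots collect across the block. I'll specify three windows: 4–6 s for the transient, 12–20 s for the sustained response and 26–30 s for the offset. If undershoot is responsible, the higher plateau should accompany the shallower offset, and the gap should shrink in offset-matched subgroups. I'll require that comparison before we interpret the drop.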